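Why would a protein shut out of the nucleus fail to pile up outside it? I have been reading about importazole, which inhibits nuclear import. It can lower the total amount of a plasmid-encoded test protein, possibly because expressing the plasmid itself requires import. The fading nuclear signal then exaggerates the block. More generally, a drug can resize a pool that the measurement treats as fixed.

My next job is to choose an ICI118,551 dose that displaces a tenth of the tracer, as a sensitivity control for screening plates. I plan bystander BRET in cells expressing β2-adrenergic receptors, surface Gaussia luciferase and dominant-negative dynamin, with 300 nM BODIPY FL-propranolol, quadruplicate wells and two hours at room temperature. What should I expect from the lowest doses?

I too am assuming a constant pool in drug-treated cells, and any change in its size would be scored as the process I am following. My pool is the surface receptors. The dynamin mutant closes their exit, but their entrance stays open.

Importazole can't tell me the direction. That is a particular fact about this pair: low ICI118,551 concentrations push BRET above the tracer-only level, perhaps through added surface receptor. I should expect a hump, and a dose that reads 90% could be displacing more tracer than I think.

Since blocking endocytosis doesn't protect a room-temperature run, I'll do the two hours on ice, which gives a normal decline with an IC50 around 10 nM. I'll add 5 µM coelenterazine, read at once, and choose my control dose from that curve after confirming that it only descends.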